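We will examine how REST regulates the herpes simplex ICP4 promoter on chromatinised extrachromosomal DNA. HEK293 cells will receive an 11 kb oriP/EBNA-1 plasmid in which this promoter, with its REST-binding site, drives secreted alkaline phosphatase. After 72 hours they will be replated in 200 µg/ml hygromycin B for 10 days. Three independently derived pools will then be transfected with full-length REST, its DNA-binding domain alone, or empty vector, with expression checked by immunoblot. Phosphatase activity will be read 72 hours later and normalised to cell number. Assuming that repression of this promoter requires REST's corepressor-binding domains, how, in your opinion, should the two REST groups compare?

Let's follow a cell that takes up the plasmid. Over three days it packages the DNA into nucleosomes and makes EBNA-1, which supports replication and tethers the plasmid to chromosomes at mitosis. Then hygromycin arrives. Would survival favour integration? To alter our reading, integrants would have to supply much of the signal. The cell already gains resistance from its episomes, and integration is rare, so after ten days our pools should remain mostly episomal.

Next we transfect again. The cell needs some hours to make REST and keeps secreting stable phosphatase meanwhile, as do its untransfected neighbours. This will soften the repression, but HEK293 cells transfect well and most of the 72 hours remain, so it should not erase it. Changing the medium after a day would sharpen the contrast.

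Now we look at the promoter. Full-length REST binds and recruits Sin3 and CoREST complexes, with their histone deacetylases. The isolated DNA-binding domain occupies the same site but recruits neither, and may displace the cell's own REST.

We therefore expect full-length REST to give clearly lower phosphatase activity per cell than either other group. The DNA-binding domain should give activity near the empty-vector level, or somewhat above it if it relieves endogenous repression.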